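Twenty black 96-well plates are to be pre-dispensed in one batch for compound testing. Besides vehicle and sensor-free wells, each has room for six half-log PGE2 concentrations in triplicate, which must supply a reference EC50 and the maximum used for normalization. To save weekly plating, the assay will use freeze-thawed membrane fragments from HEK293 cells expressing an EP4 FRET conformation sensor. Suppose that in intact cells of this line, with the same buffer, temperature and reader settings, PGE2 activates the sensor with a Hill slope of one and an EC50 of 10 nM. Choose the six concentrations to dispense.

Six half-log steps cover only about 300-fold. With a Hill slope of one and an EC50 of 10 nM, a series from 1 to 300 nM runs from 9 to 97 percent of the response, which fits well but leaves little room for error. And the 10 nM value belongs to intact cells, while the plates will hold freeze-thawed fragments.

Matching the buffer, temperature and reader removes those sources of difference, but it does not give the receptor the same surroundings. Breaking the cells abolishes the membrane potential and ion gradients, washes out GTP, and exposes the receptor's inner face to assay buffer. A conformation sensor has no downstream amplification to lose, so receptor reserve is not the concern. Its affinity can still change, however. Coupling to nucleotide-free G protein could tighten agonist binding, while loss of partners or freezing damage could weaken it. The facts given establish neither the direction nor the size of any shift.

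A moderate shift would matter. If the EC50 became 100 nM, the top well would reach only 75 percent of maximum, inflating every normalized response by a third and leaving the fit without a plateau. If it became 1 nM, the lowest well would already be at half maximum. Vehicle and sensor-free wells cannot repair either problem, and all twenty plates would share it.

Before dispensing the batch, run one plate with a thawed aliquot of the actual membrane preparation, using vehicle and half-log PGE2 steps from 0.03 nM to 10 µM. Then dispense 0.1, 0.3, 1, 3, 10 and 30 times the measured EC50, rounded to convenient values. If it is still near 10 nM, that means 1, 3, 10, 30, 100 and 300 nM, and if it is near 100 nM, it means 10 nM through 3 µM. If the fragments give no clear saturating response, leave the plates unfilled until you have a preparation that does.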